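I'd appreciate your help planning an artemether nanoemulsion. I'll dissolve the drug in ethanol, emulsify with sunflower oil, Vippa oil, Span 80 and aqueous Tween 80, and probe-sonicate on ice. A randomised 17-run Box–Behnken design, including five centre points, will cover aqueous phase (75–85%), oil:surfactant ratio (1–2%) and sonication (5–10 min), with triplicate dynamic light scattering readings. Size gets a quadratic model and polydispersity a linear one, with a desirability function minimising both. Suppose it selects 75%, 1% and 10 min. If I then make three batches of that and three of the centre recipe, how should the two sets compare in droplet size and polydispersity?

If confirmation failed despite tight centre points and a good fit, the first suspect would be the location of the optimum. A Box–Behnken design samples edge midpoints and the centre, so the corner at 75%, 1% and 10 minutes was never made. Unmodelled behaviour there, such as increased viscosity or coalescence during prolonged sonication, could escape the diagnostics.

To reverse the ranking, however, that error must erase the whole predicted advantage over the centre. Three tested recipes each share two of the corner's settings, so the extrapolation is modest. The direction also makes physical sense: more surfactant per unit oil stabilises more interface, and longer sonication breaks up remaining large droplets. Ten minutes on ice is more likely to give diminishing returns than substantial coarsening.

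A second possibility is that selecting the best prediction also selects favourable noise. This probably exaggerates the gain somewhat, particularly for polydispersity, which is noisier and has only a linear model. It would erase the advantage only if the fitted trends were barely larger than batch variation, which the five centre points will indicate.

The three optimised batches should therefore have smaller droplets and probably lower polydispersity than the three centre batches (80%, 1.5%, 7.5 minutes), measured at the same dilution. The size difference should be the clearer one, while polydispersity values may overlap. The exact gains depend on the fitted coefficients and may fall slightly short of prediction. The planned six batches are the appropriate confirmation.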